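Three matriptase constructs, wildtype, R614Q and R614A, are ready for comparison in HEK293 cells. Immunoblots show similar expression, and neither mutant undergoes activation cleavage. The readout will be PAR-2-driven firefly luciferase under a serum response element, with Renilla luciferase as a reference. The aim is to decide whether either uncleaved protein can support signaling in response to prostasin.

Start with what produces light above background. Matriptase must be functional, and prostasin must be presented in a form that works with that variant. A dark well can reflect failure of either condition.

A wildtype response establishes the second condition only for wildtype, which can be cleaved into a fully active enzyme. A locked zymogen remains roughly 30-fold less active and plausibly needs its partner in the same membrane. Expect R614Q to be silent with soluble prostasin but near wildtype with anchored prostasin.

It follows that the cells should make the prostasin themselves. Per well of a 24-well plate, cotransfect 100 ng each of full-length active prostasin, matriptase, HAI-1 and PAR-2 plasmids, plus 50 ng of firefly and 20 ng of Renilla reporter. HAI-1 stays fixed because it preferentially inhibits cleaved matriptase.

Transfection efficiency and prostasin alone also affect the light, so calculate:

Induction = (firefly/Renilla with matriptase) ÷ (firefly/Renilla without matriptase, under the same prostasin condition).

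S805A matriptase, S238A prostasin and either protease alone should remain near background. The anchoring explanation is unproven and rests on R614Q alone, so score R614A only once R614Q signals on the same plate.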